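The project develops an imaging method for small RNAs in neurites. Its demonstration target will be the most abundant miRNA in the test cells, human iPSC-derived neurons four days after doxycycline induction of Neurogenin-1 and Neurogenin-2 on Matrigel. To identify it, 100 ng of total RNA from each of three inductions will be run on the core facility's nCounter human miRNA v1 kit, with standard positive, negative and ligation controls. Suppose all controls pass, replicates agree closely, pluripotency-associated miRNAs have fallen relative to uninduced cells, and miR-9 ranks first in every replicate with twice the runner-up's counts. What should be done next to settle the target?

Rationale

Naming the most abundant miRNA requires a comparison between different sequences within a sample. Sampling noise is unlikely to upset it, since leading species in 100 ng of RNA should give thousands of counts, with counting errors of a few percent. Close agreement among three inductions likewise makes an aberrant culture improbable.

Cell identity raises little concern. The fall in pluripotency-associated miRNAs supports successful induction, and miR-9 is a credible neural product. It is especially associated with progenitors, however, and direct neurogenin induction moves quickly towards a neuronal state in which miR-124 is a strong rival. Matrigel should contribute negligible RNA beside the cells themselves.

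The harder question is whether twice the counts means more molecules. On this platform each miRNA is ligated to a tag through its own bridging oligonucleotide and then captured by its own probes. Yield depends on sequence and on the exact 3′ end, and can differ between miRNAs by severalfold or more. A twofold lead sits inside that range: a rival detected one fifth as efficiently and giving half the counts would be two and a half times as abundant. Such bias repeats in every replicate. The ligation controls show that the chemistry worked on the control sequences, while the pluripotency comparison follows each probe against itself, so neither calibrates one miRNA against another.

Any highly expressed species might serve for imaging, but the target is defined as the most abundant, and a small measurement now costs less than rebuilding probes later. Uncalibrated sequencing would only substitute another set of ligation biases.

The next step is therefore absolute RT-qPCR on the same three RNA samples, covering the top five candidates plus miR-124 if it is not among them. Each should be read against its own quantified synthetic RNA standard, carried through reverse transcription, and the highest copy number should decide the target. It is very likely that miR-9 is abundant, but its first place remains open.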